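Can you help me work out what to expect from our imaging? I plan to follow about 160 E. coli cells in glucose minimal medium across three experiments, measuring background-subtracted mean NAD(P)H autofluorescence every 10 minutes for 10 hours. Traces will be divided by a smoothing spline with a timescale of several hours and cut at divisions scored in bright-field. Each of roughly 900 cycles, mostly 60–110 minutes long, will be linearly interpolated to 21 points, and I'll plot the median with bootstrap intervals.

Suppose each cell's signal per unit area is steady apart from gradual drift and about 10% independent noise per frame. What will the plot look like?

Dividing by a slow spline removes drift and leaves each trace scattered around 1. Cutting and interpolating then places those values on a common cell-cycle axis, where only features consistently timed to division survive averaging.

Could the processing itself create a wave? It would need to line up the noise across cycles. Your cuts come from bright-field, independently of the fluorescence fluctuations, so high and low readings are equally likely at every phase. A spline spanning several hours is also too stiff to impose a shape on individual 60–110 minute cycles.

The plot should be an essentially flat line at 1.0. With 10% noise and 900 cycles, the standard error of the median is roughly 1.25 × 10% / 30, or 0.4%, giving a 95% band of about ±0.8%. It will be slightly narrower in the interior, where interpolation averages adjacent frames. Since each cycle has only about 6–11 frames, neighbouring points share noise, so expect gentle wiggles of a few tenths of a percent that differ between experiments.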